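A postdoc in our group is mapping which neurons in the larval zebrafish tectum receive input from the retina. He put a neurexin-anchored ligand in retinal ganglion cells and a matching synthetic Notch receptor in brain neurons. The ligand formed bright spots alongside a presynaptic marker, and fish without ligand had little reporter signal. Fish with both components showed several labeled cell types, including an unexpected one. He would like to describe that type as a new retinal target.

His controls show that labeling needs the ligand, but they do not show that it needs a synapse. In flies, neurexin-anchored ligand can be convincingly presynaptic and still mark unconnected neurons. The likely reason is that some remains on axons and triggers cells they merely touch. His new type could be such a bystander.

The missing control is a population that lies against retinal axons but is known, from electron microscopy or recordings, to receive no synapses from them. He should confirm that these cells express the receptor, fill them with a membrane-bound reporter for identification, and count how many turn on with and without the donor driver. An anchor that raises this count above background must be rejected, however good its staining looks. Established retinal targets should also be counted to check sensitivity.

Synaptobrevin and syndecan are the best replacements to try, but their support comes from a few fly glomeruli and reports are mixed, so both need this check in fish. Even if the new type persists, it needs ultrastructural or paired-recording confirmation.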